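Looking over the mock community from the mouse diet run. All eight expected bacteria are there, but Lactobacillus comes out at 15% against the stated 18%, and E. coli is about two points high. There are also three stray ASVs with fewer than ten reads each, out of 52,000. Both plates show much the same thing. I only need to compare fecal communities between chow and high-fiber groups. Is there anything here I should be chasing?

No, that's a good mock result. You recovered all eight members, the proportions are close, and the two plates agree.

Shifts of two or three percentage points are normal for 16S sequencing. Lactobacillus has a tough cell wall and E. coli lyses easily, so the direction fits mild extraction bias if you used a whole-cell mock, and PCR and the manufacturer's own tolerance can account for that much too. Both diet groups went through the same process, so the comparison holds, and I wouldn't apply any correction.

The three stray ASVs total fewer than 30 reads, or under 0.06% of the sample. That is ordinary background from trace contamination, index misassignment or sequencing error, and it matters little with material as rich in bacteria as feces. Just avoid building a claim on taxa seen at only a handful of reads. A routine filter before differential abundance testing, such as keeping ASVs present in at least 10% of samples, will remove most sporadic ones.

Go ahead with chow versus high fiber. I'd start with a Bray-Curtis ordination and PERMANOVA, then use ANCOM-BC2 or MaAsLin for individual taxa. If mice were housed together, treat the cage as the unit of replication or include it as a random effect, because cage mates share microbes. Keep the expected and observed mock values for the supplement, where they will answer a reviewer's question about run quality.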